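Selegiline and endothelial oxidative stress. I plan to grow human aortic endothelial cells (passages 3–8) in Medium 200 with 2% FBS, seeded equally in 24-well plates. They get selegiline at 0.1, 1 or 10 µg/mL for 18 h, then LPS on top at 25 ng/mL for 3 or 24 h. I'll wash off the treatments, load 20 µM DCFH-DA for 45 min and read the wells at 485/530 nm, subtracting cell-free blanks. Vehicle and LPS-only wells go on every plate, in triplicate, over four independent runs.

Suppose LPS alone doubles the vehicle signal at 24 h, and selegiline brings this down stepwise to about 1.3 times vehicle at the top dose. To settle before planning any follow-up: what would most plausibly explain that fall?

Let's start with what sets the fluorescence of a well: how many cells remain, how much dye they hold and how fast they oxidise it.

Could we simply be losing cells? Going from 2 to 1.3 would require losing about 35% of them. Our doses are roughly 0.5, 5 and 50 µM, and selegiline toxicity generally takes higher concentrations. Even allowing for 42 hours in low serum, a mild LPS challenge and washing, that much loss is unlikely. A nuclear count after reading would confirm this cheaply.

Could something interfere with the dye? Selegiline does not absorb appreciably at 485 or 530 nm, and we wash it off before loading, leaving little to quench fluorescence or intercept oxidants. Medium, plastic and illumination can add background, but they are shared across doses and should not produce a stepwise fall.

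What else does the drug do? It inhibits MAO-B irreversibly, so 18 hours at our lowest dose should already disable most of that enzyme. Further improvement over a hundredfold range therefore fits poorly with MAO-B alone. At micromolar concentrations it also inhibits MAO-A, another peroxide source, and the pretreatment allows time for antioxidant defences and inflammatory signalling to change.

The likeliest explanation is a real reduction in cellular oxidant activity, removing about 70% of the LPS-induced increase in probe oxidation, probably through actions beyond MAO-B inhibition. We can plan the follow-up on that basis, examining antioxidant enzymes and NADPH oxidase activity, and using clorgyline to test the contribution of MAO-A.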